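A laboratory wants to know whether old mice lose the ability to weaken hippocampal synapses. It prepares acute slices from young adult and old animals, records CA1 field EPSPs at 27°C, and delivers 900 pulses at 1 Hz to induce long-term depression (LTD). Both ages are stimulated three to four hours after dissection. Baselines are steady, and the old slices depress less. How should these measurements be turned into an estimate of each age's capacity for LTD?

Begin with what produces each measurement. In rat slices, this NMDA receptor-dependent LTD becomes expressible gradually after cutting, and more slowly in aged tissue. As a simple model, write

observed LTD = C × f(t),

where C is capacity and f rises from zero to one with time t since dissection. At matched times,

old LTD / young LTD = (C_old / C_young) × (f_old(t) / f_young(t)).

Matching t does not cancel the last factor, because the curves differ. Equal capacities can therefore look like a twofold deficit at four hours. The factor reaches one when both curves have plateaued, which a steady baseline cannot establish. The procedure follows from this.

1. Call dissection time zero. Hold slices for at least five hours at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep calcium/magnesium above 1.5, since a ratio of 1 delays and shrinks LTD.
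2. Submerge each slice in that solution at 25–28°C. Allow at least 10 minutes to settle and at least 10 more for baseline.
3. Start the train at 5–7 hours, with times balanced between ages.
4. Compute percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope).
5. Verify that 80 µM D-APV blocks the depression in this window.

These timings rest on one laboratory's work in male rats, so run a mouse pilot first. Plot LTD against t for each age, test the age-by-time interaction with slices nested within mice, and move the window if either curve is still rising.

The result estimates capacity in slices. Nobody knows which window best represents the living brain, and waiting could hide a real deficit, so report 3–5 and 5–7 hours separately for any broader claim about aging.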